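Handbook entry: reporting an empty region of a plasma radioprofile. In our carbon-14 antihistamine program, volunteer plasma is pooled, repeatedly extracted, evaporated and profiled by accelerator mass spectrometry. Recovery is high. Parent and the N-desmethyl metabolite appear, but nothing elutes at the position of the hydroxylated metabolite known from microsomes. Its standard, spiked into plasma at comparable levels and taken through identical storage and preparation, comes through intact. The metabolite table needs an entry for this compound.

An empty region arises when little metabolite circulates, or when lengthy preparation turns a fragile metabolite into another labeled compound, such as the N-desmethyl product, with recovery unchanged.

1. Cite the spiked standard, because its survival through storage and preparation excludes that conversion here. Reanalysis of fresh plasma is unnecessary for this compound.
2. Enter the hydroxylated metabolite as below the detection limit, and state the limit, because smaller amounts could still circulate.
3. Integrate the N-desmethyl peak as usual, because this stable precursor adds nothing to it during handling.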